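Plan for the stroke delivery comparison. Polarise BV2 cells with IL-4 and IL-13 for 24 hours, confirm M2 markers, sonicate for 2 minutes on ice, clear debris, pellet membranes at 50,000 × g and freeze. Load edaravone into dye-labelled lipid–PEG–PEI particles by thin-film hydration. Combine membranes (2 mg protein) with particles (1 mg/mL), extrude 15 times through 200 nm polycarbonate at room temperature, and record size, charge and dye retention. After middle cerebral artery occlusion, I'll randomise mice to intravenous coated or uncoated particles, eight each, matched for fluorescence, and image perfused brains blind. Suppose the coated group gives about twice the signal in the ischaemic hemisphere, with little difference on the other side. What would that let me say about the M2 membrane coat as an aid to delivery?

The first thing I would weigh is leakage through the damaged blood–brain barrier, which lets particles into an infarct without any targeting. Both groups have that injury, though, and randomisation makes a twofold imbalance in leakiness unlikely. Perfusion and the similar contralateral signals also argue against residual blood or a general difference in brightness.

Next, you are imaging dye, which could transfer into membrane fragments or plasma lipoproteins. To explain your result, transfer would need to differ enough between formulations to supply half the coated group's signal. With matched injected fluorescence and good retention, particularly if measured in serum, that is less likely than a real difference in particle accumulation.

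The main limit concerns why the coat works. Covering a PEI-containing surface changes its charge, size and protein adsorption, and can prolong circulation. That could plausibly give a twofold gain at a leaky lesion with little change across an intact barrier. It would still be a real benefit of coating, but it would not require anything particular to M2 cells.

You could therefore say that coating with M2-polarised BV2 membrane roughly doubles accumulation of the labelled carrier in the ischaemic hemisphere at that time point, which supports it as a delivery aid. Attributing the gain to M2-specific homing would need an unpolarised BV2 coat for comparison, ideally with blood concentration curves. Claiming entry into the parenchyma would need sections with a vessel stain, and claiming twice the edaravone delivery would need direct drug measurement, since it can leave the particle independently of the dye.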